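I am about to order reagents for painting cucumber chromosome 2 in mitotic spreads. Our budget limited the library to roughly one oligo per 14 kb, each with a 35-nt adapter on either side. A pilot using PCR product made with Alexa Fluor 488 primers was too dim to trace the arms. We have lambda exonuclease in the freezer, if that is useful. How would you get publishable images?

Order four secondary oligos, namely both adapter sequences and both of their reverse complements, all with Alexa Fluor 488 on both ends. Make them 33 nt long by omitting the two bases bordering the genomic insert.

It is tempting to buy only two so that they cannot anneal to each other. Yet each PCR strand lands on the chromosome with its own pair of adapters, and omitting the complements sacrifices a theoretical 40% of the signal. Filling those sites outweighs any pairing in the tube.

Prepare a 10 µM premix of the four. Combine about 1 µL with 1 µL of column-purified, labelled probe in formamide, SSC and dextran sulfate mix, totalling 18–20 µL. Denature it all at once, place it on denatured spreads, incubate overnight at 37°C, and wash as before. Leave the exonuclease in the freezer, as you can expect similar brightness without it.

The approach has had little direct testing, so first inspect your sparsest arm with none, two and all four secondaries, holding exposure constant.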